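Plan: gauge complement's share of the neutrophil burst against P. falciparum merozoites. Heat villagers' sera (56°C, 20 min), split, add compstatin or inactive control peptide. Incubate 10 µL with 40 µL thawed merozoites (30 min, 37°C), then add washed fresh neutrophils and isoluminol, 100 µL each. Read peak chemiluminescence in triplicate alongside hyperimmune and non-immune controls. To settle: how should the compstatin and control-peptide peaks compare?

Compstatin binds C3 and prevents its cleavage by the convertases, so it can only reduce a response that depends on a working cascade. Heating at 56°C disables that cascade, chiefly by inactivating C1, C2 and factor B, while leaving IgG functional. Twenty minutes is shorter than the customary thirty, but should leave little activity.

Could anything restore it? The neutrophils are washed, and neither the merozoites nor the isoluminol supplies fresh serum. Whatever complement proteins the neutrophils release will be slight over the minutes it takes to reach the peak. Because heating comes before the split, both arms already lack functional complement.

The compstatin and control-peptide peaks should therefore be essentially the same. Reactive sera will still drive a burst through Fc receptors, with the hyperimmune control high and the non-immune control low, so the assay will appear to have worked. However, the lack of inhibition would say nothing about complement's share in untreated serum.

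Change the design before using the samples. Compare compstatin with control peptide in unheated serum that was promptly frozen and stored at −80°C. Alternatively, add the same fresh non-immune serum to every heated sample as a complement source, preincubating it with each peptide. Keep a heated-only arm as the antibody baseline, and confirm that compstatin blocks C3 deposition on the merozoites. The fractional fall in the background-subtracted peak then estimates complement's contribution.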